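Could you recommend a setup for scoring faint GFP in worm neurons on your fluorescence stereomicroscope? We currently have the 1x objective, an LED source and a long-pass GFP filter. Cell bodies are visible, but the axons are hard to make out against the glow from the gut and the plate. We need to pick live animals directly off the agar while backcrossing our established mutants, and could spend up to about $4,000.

I would buy a band-pass GFP filter set first, then put the remainder toward a higher numerical aperture objective, usually the 1.6x or 2x for your stand. Keep the LED, provided it has good output near 470 nm.

Ask for excitation around 470/40 nm and emission around 525/50 nm. Your long-pass filter admits yellow and orange autofluorescence from the gut and plate, and the band-pass removes much of that while keeping most of the GFP. Allow roughly $700 to $1,500 with the holder. A narrower emission band, around 510/20, can help if background still dominates, but gives a dimmer image. Keep the long-pass too, as it lets you distinguish yellowish gut granules from GFP by colour.

The objective supplies the extra brightness and resolution that thin axons need, which stronger eyepieces cannot. I would favour the 1.6x, because it generally leaves more room for a pick. Expect roughly $2,000 to $3,500, so you may need a used one to stay within budget. Get a demonstration with your own strain, checking compatibility and whether you can pick comfortably, ideally with about 30 mm of working distance.

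Before spending anything, try thin, low-peptone plates with a small, thin lawn. Darken the room, switch off the transmitted light, put something matte black under the plate and let your eyes adapt for five minutes. Score well-fed L4s or young adults, since gut fluorescence rises with age. Chilling the plate for a few minutes slows them enough to follow an axon, and they recover readily.

If the axons remain marginal in the demonstration, skip the objective. For backcrossing, you can single animals using the visible cell bodies, let them lay, then score about 20 progeny per plate on a compound microscope at 40x to identify homozygous lines. Crossing in a brighter reporter for the same neurons is the better investment if you will be scoring these strains for years.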